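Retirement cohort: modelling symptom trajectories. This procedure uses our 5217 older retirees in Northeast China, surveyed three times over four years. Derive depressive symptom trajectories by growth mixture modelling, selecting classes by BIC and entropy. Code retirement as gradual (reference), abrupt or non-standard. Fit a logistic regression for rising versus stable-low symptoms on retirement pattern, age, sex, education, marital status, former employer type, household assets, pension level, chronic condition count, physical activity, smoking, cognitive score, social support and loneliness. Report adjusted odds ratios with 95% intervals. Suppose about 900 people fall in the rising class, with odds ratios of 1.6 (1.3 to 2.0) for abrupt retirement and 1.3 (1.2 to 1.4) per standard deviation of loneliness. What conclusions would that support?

With education, assets and pension in one model, and loneliness alongside social support, it is fair to ask whether overlap makes the estimates unstable. That would show up as inflated standard errors, and your intervals are tight. With 900 rising cases and a few thousand comparators, an uncorrelated standardised predictor would have a standard error of roughly 0.04 on the log odds scale, which is about what your loneliness interval implies. You also have roughly 40 or more cases per coefficient. Overlap among the economic variables might blur their individual effects, but it would not undermine their joint adjustment of the retirement estimate.

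Trajectory membership is also estimated, so treating it as known makes the intervals somewhat optimistic. With reasonably separated classes, however, misclassification usually pulls odds ratios towards one. To manufacture an odds ratio of 1.6, the errors would have to depend substantially on retirement pattern, and nothing here suggests that.

You can conclude that abrupt retirees have about 60% higher adjusted odds of rising rather than stable-low symptoms than gradual retirees, with a plausible range of 30% to 100%. Each standard deviation of loneliness is associated with about 30% higher odds, holding the other variables, including social support, constant. These are odds ratios, so the corresponding risk ratios will be somewhat smaller, and their different scales prevent ranking the two factors directly. Both are credible markers of worsening symptoms in this cohort, although the observational design does not establish that phasing retirement or reducing loneliness would prevent that rise.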